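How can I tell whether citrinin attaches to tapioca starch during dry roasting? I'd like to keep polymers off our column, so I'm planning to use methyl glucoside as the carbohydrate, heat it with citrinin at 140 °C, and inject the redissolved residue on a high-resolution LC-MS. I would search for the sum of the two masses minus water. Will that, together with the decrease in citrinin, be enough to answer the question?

No. You can expect increased citrinin loss with that compound, but identifiable conjugates will be scarce or absent, and neither observation settles what starch does. Roast the citrinin on starch and break down the polymer afterward.

Use 200 µg citrinin per 100 mg starch, dried overnight and heated uncapped for an hour at your temperature. The procedure uses soluble starch, so run that next to your tapioca. Add 2 mL water and 100 µL heat-stable α-amylase, and allow 30 minutes at 95 °C. For cleanup, mix 200 µL cooled supernatant with 800 µL acetonitrile, centrifuge for 10 minutes at 15,000 g, and bring it to 40% acetonitrile with water.

Change your mass calculation too. The main products require subtracting CO₂ in addition to water, giving [M+H]⁺ at 369.154 with glucose and 531.207 with a disaccharide.

Digestion might itself produce these, so include starch roasted alone and given matching citrinin as digestion is about to begin. Conclude that attachment occurred during roasting when both peaks are largely confined to the sample roasted with citrinin.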